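An ampicillin disc can clear an unusually wide zone on a lawn of mycobacteria lacking the ESX-5 secretion system, even after the missing gene is restored. Slow-growing species survive without ESX-5 only if their outer membrane leaks, so isolating the mutant also selects an unrelated envelope defect.

Hamster cell stocks chosen for lacking the sugar heparan sulfate can likewise be overrun by cells that make it. Nobody knows where these come from, but they spoil the stock as a control for sugar binding. In both cases, the demand to grow changes which cells the experimenter ends up holding.

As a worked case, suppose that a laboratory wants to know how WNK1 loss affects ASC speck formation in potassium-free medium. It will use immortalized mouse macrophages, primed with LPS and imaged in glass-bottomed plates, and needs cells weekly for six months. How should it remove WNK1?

A permanent knockout must also pass through prolonged growth, and its defect is potentially costly. WNK1 helps restore chloride and potassium, whose loss promotes NLRP3 activation, so nulls probably die by pyroptosis during cloning. As with the hamster stock, the cells remaining would possess the very molecule meant to be absent. Heterozygotes still restrain NLRP3, and settling for them would make WNK1 seem unimportant.

As with the bacteria, a second defect lets mutants through: roughly a fifth of clones are null when NLRP3, ASC or caspase-1 is missing. Here, however, that would break the pathway under study.

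Since stable Wnk1 knockout appears to be selected against while the inflammasome is intact, the growth should come before the deletion. Immortalize macrophages from homozygous floxed Wnk1 mice carrying CreERT2, then expand and bank them untreated. Each week, give a fresh batch 4-hydroxytamoxifen for 48 hours, at a dose titrated by WNK1 immunoblot. Prime and image promptly, without cloning, beside controls given the same drug.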